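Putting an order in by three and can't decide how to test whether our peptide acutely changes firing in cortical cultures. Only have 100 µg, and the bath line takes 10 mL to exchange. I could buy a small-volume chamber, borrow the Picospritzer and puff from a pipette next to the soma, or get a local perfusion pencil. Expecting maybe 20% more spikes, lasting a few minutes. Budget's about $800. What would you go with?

I'd buy the small-volume chamber. A 20% change over minutes needs a steady baseline and a known concentration. A pipette jet close to the soma can mechanically trigger a calcium wave that leaves nearby neurons more excitable for minutes, mimicking the effect you expect.

Choose one with a 200 to 300 µL working volume, checking that it fits your coverslips and stage and that any platform is within budget. Add low-binding tubes and tips. For a 2 kDa peptide, 100 µg is 50 nmol, enough for about 50 applications of 1 mL at 1 µM. Freeze single-use aliquots.

Bypass the bath line and use a static HEPES-buffered bath, gently exchanging 1 mL at the edge while drawing off opposite. Patching can trigger the same wave and inflate your baseline, so let each cell settle for ten minutes after the last approach or seal, then record five minutes of baseline, five to ten in peptide, and a washout. Interleave identical vehicle exchanges, matching temperature and including 0.1% BSA throughout to limit sticking. Use one application per coverslip, starting with eight to ten per group across three cultures, and run vehicle first to see whether 20% would stand out.

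The pencil is better if you need rapid washout or repeated doses, though a complete system may exceed $800. If the chamber won't arrive in time, borrow the Picospritzer and use 1 to 2 psi from 50 to 100 µm away, with vehicle puffs as controls. Position the puffer before the settling period, and lower the pressure or back off if vehicle alone changes firing.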